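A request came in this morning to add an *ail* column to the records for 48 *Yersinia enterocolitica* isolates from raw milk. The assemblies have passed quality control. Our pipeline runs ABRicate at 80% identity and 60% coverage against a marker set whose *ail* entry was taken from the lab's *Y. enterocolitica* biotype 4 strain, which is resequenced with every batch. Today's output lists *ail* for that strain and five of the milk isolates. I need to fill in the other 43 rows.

Ordinarily I would enter a missing hit as a negative, which goes wrong when the search cannot recognise the species' own version of the gene. With VFDB at these thresholds, ABRicate can overlook *ail* in all *Y. enterocolitica* carriers, even as it finds other virulence genes and the *Y. pseudotuberculosis* version. The suspected reason is a divergent reference from another species. That situation calls for testing a same-species carrier and confirming by annotation before reporting absence.

Our *ail* entry, however, comes from *Y. enterocolitica* itself, and the known carrier was detected in this batch under the same settings. There is no gap between species for the search to bridge, so I have no reason to reannotate the collection or adjust the cutoffs.

I'll enter five isolates as positive and 43 as negative. As usual, I'll record the method, marker set version, thresholds and control result. The column will describe gene carriage only, since *ail* by itself doesn't tell me an isolate's biotype or whether it is harmless.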